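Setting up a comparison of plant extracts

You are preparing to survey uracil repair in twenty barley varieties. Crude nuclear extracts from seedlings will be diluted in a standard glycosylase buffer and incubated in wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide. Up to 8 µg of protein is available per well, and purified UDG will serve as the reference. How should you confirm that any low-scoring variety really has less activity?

The usual response is to check the standard curve and repeat with more extract, but both steps can mislead. In this format, nuclear extract from HepG2 cells blocks its own abundant UDG. Cleavage is marginal up to around 0.5 µg per well and diminishes with further protein, while the standards are unaffected. Competitor DNA overcomes this, whereas dilution does not. Barley may or may not share the problem, so test it before the survey.

1. Choose a few extracts that represent your varieties, including any you expect to score low.

2. On a single plate, coat some wells with the uracil substrate and others with a matching lesion-free oligonucleotide.

3. Prepare two reaction mixes, one plain and one giving a final 1 µg/ml herring sperm DNA. This is the critical comparison. Have the competitor present when extract first meets substrate.

4. In each mix, run 0.2, 0.5, 1, 2, 4 and 8 µg of extract on both oligonucleotides. Include no-enzyme blanks and a purified UDG series in each mix.

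5. Incubate and develop all wells together. Subtract cleavage of the lesion-free DNA from cleavage of the uracil substrate at each load.

6. Compare the mixes. Greater uracil-specific cleavage with competitor, together with unchanged standards, justifies using it, whether it is drawing proteins off the substrate or relieving inhibition of the enzyme. If the standards shift, resolve that before comparing activities.

7. Find the range over which doubling the extract doubles the calculated activity, and pick a load well inside it.

If the two mixes agree and activity tracks protein, the plain buffer is adequate. If competitor uncovers activity, survey all twenty varieties at your chosen load with herring sperm DNA in every sample and reference well, and identify the low varieties from those readings.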